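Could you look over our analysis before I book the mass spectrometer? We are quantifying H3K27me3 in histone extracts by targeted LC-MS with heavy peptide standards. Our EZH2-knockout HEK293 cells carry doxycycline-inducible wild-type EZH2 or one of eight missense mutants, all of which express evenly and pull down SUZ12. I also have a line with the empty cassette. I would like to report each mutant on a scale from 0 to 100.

Add an inducible, catalytically dead EZH2 line and make it your zero. Y731F is suitable, once you have checked isoform numbering, expression and assembly. Induce everything together and convert each replicate's H3K27me3 fractions using 100 × (mutant − dead)/(wild type − dead).

Cells without EZH2 can build up EZH1, which drops again when either active or inactive EZH2 is supplied. Your empty cassette may thus retain extra methylation, and using it as zero would shortchange your mutants. This isn't established across cell lines, so run that line too and report its score to show the gap.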